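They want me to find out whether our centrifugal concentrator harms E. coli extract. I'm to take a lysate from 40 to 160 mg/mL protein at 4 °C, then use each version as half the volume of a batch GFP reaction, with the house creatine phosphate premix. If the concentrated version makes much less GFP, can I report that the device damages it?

Equal volumes mean that I'd be testing treated material at a different strength, in a recipe suited to the untreated one. Any mismatch with the recipe would then be charged to the treatment.

My reactions would hold 20 and 80 mg/mL. At 80, sound extract can lose most of its yield on ordinary nucleoside triphosphate (NTP) levels, though the reason isn't settled. I could condemn a perfectly good device.

To test for damage, I'll dilute the concentrate back and compare both at 20 mg/mL. To judge it at full strength, I must allow for the NTP optimum rising with extract. I'll try single, double and triple NTPs at both concentrations, then rebalance magnesium, counting what the extract carries in. High doses may hinder the dilute reaction, but healthy concentrate should regain much of its yield at two to three times the house level.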